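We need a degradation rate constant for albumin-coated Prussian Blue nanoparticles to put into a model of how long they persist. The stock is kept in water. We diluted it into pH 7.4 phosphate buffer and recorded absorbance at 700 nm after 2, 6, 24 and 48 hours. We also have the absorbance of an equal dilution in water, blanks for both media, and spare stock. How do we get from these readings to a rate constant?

Start with what produces a reading. Blank-corrected absorbance is A = εlc, where l is path length, c is the concentration of intact material, and ε depends on pH. On transfer from water to pH 7.4, the band reversibly shifts to shorter wavelengths and falls by roughly a fifth within seconds. This changes ε while leaving c alone.

Let f(t) be the intact fraction. Then:

A(buffer, t) = ε(buffer) × l × c₀ × f(t)

A(water) = ε(water) × l × c₀

Their ratio is about 0.8 × f(t). A fit forced through 100% would treat that factor as decay and overestimate the rate. To cancel it, the denominator must contain ε(buffer):

f(t) = A(buffer, t) / A(buffer, 0)

Repeat the run, reading each replicate within a minute of mixing into buffer to obtain its own A(buffer, 0). Decomposition takes hours, so little is missed. Keep wavelength, temperature and pH constant. The step varies with formulation, so dividing by 0.8 cannot replace this reading.

Finally, plot ln f(t) against time. If it is straight, the first-order rate constant is minus the slope, with absorbance serving as a proxy for intact material.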